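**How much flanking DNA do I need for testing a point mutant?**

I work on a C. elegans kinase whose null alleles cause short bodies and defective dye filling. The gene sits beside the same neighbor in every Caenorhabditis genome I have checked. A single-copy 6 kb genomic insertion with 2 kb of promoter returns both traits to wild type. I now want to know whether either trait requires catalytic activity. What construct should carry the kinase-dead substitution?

**Best answer**

Use the same 6 kb fragment. Introduce the substitution, sequence the construct and insert it at the same site as your wild-type copy. Compare both in the null background, with normal animals and marker-only nulls alongside. Use independent insertions, repeat the assays on at least three days, and score length and dye filling separately. Check protein abundance with an antibody or matched functional tags, since an unstable kinase would also fail to rescue. If the protein is present at normal levels and a trait stays mutant, that trait probably requires catalysis.

Long flanks supplied by overlapping fosmids become worthwhile when a compact transgene leaves some phenotypes uncorrected, or when a causal noncoding variant outside the gene suggests distant regulation. A conserved neighbor is only a weak hint of that. Your fragment corrects both traits at single copy, which shows directly that it has the regulatory DNA these assays need. A larger span would only bring in extra genes and complicate the comparison.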